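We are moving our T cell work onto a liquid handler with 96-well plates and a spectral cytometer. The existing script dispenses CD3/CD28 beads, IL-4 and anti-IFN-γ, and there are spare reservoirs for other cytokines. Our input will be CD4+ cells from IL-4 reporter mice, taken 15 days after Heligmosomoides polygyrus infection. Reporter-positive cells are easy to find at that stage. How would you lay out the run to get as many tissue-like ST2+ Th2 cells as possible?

Delete the bead addition from your production wells. Beads engage CD3 and CD28 just as antibodies in a coated-plate protocol do. Your cells have already been primed by the worm, and further stimulation leaves ST2+ cells both rarer and fewer. Putting IL-33 in a spare reservoir while keeping the beads would recover little.

Drop IL-4 and anti-IFN-γ too, as neither is needed. Have the robot dispense total CD4+ cells at 0.5 million/mL in complete RPMI containing 100 U/mL human IL-2 and 25 ng/mL mouse IL-33. In another column, also include IL-25 and TSLP at 25 ng/mL apiece. That pair boosts yield, whereas TSLP by itself does not. Reserve one column for IL-2 only and one for your old script.

Read the plate on day five with counting beads. Expect roughly half the reporter-positive cells to carry ST2 in IL-2 plus IL-33, but rank conditions by absolute GATA3+ST2+FOXP3− numbers. Check supernatants for amphiregulin, especially with the less characterized four-cytokine mix. The recipe was developed in 12-well plates, so run one alongside to confirm that it scales down.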